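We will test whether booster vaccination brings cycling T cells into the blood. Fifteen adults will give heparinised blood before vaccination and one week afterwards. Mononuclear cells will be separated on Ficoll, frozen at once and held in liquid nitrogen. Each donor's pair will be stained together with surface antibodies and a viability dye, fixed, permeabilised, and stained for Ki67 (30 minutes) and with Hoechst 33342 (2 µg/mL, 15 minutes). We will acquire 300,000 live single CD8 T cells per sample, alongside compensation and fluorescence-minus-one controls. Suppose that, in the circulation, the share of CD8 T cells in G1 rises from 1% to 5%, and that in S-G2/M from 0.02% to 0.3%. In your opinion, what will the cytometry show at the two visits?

DNA-content analysis grew up on fairly uniform cell populations with plenty of dividing cells. It relies on dye reaching DNA evenly and on true 4N cells outnumbering doublets. Your fixed, permeabilised lymphocytes meet the first condition, but at 0.02% the second deserves thought. Most doublets that escape your singlet gate will be two resting cells, however, and therefore Ki67-negative. Even if roughly 0.1% of events were residual doublets, only about 2% of those would contain a Ki67-positive cell at baseline, contributing 0.002%. Use Hoechst area against width for singlets, and keep the scatter gate generous, since cycling blasts are larger than resting lymphocytes.

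Freezing could also cost you some blasts. But DNA content and Ki67 are well preserved in cells that survive and are stained promptly, dead cells are excluded, and both visits are handled alike. To erase a fifteenfold rise, recovery of dividing cells would have to be over 90% lower after vaccination than before. A modest loss is plausible, but it would only trim the percentages.

I expect you to see the rise at close to its true size. Ki67-positive cells with 2N DNA should go from about 1% to 5%, or roughly 3,000 to 15,000 events. Ki67-positive cells with more than 2N DNA should go from about 0.02% to 0.3%, or roughly 60 to 900 events. The baseline S-G2/M figure will be the least precise, with about 13% counting error, but the difference between visits should be clear.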